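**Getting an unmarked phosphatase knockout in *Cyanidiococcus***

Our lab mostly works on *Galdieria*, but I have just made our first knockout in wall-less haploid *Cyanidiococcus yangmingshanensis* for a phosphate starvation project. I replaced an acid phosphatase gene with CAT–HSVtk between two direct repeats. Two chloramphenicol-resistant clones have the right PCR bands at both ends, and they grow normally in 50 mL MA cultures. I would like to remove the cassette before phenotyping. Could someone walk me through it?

**Best answer:** Change the drug from the one you would use in *Galdieria*. Ganciclovir works there, but it has only a slight effect on *Cyanidiococcus* expressing CAT–HSVtk. Why they differ is unknown. Recombination between your repeats is rare, so if cassette-bearing cells go on dividing, they can swamp the ones you need.

Buy 5-fluoro-2′-deoxyuridine (5-FdU, or floxuridine), and don't confuse it with 5-fluorouracil or 5-fluoroorotic acid. HSVtk phosphorylates it to 5-FdUMP, which kills by shutting down thymidylate synthase. Then proceed as follows.

1. Switch your knockouts to fresh MA lacking chloramphenicol, and add 5-FdU to 10 µg/mL (roughly 41 µM). For your 50 mL cultures, that is 50 µL of a 10 mg/mL stock.
2. Give wild type the same treatment, and keep drug-free cultures of everything. As this strain is new to you, also run a twofold series, say from 2.5 to 40 µg/mL. The recommended concentration and timing have only been worked out for one haploid background with this fusion.
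3. Judge the response on day 7. Most treated knockout cells should be dead, while treated wild type should be alive. Carry forward a concentration that separates them clearly. Should the whole series just slow the knockouts down, try some other HSVtk substrate before redesigning your construct.
4. Leave the selected flasks incubating, however hopeless they look. You are waiting for a tiny surviving population to become visible, which should happen around three weeks after you added the drug.
5. Isolate single clones from the regrowth. Amplify across the locus to look for the smaller product expected after excision, and use cassette-specific primers to confirm that the marker is absent. Then put a sample of each clone back into chloramphenicol, where it should fail to grow. Do these checks before any phosphate experiments, because an HSVtk mutation can let a cell escape the drug without losing the cassette.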